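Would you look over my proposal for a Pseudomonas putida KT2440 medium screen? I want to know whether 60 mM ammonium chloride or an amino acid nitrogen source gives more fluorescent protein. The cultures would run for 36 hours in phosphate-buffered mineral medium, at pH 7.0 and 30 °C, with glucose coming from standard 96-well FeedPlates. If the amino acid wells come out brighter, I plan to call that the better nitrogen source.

That conclusion could credit nitrogen for a difference in glucose supply. Ammonium at your level roughly halves measurable delivery from these plates in cell-free Wilms-MOPS medium at pH 7.5 and 37 °C. Should that carry over to your recipe, the ammonium wells would be on a smaller ration.

Set up three cell-free wells per recipe, equalizing pH and osmolality. Shake for 24 hours at 30 °C, weigh to account for evaporation, and measure glucose. Calibrate the recipes separately if the gap is clearly beyond the normal 10% between wells. Otherwise, calibrate once in your medium.

To calibrate, follow 1 mL cell-free wells containing 0.2 g/L sodium azide (toxic) over 36 hours, harvesting three per time point. Fit evaporation-corrected mass = rate × time + burst, keeping below 13 mg with ammonium. Repeat at final conditions if cultures release ammonium, deplete it below 20 mM or acidify below pH 6.5.

The scientist writes back, "Do we know what the ammonium is actually doing?"

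The mechanism is still open. Ammonia may turn glucose into products that assays miss, or less glucose may escape the silicone. The cell-free comparison detects a drop either way, so run it before you inoculate.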